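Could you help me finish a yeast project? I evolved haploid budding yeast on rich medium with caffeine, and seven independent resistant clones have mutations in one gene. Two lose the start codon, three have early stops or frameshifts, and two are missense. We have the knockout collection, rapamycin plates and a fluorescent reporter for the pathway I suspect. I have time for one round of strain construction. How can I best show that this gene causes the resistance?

Spend that round putting your observed mutations into the unevolved parent. Take a start loss, an early stop and a missense change, and make each precisely at the native locus, altering nothing else. If you leave a marker, put the same one in your wild-type control.

The collection knockout is worth including, but it cannot settle the question. Even mutations that look this destructive may behave differently from removal of the gene, so the knockout could be caffeine sensitive while your alleles cause resistance. Agreement on rapamycin or the reporter would not rule that out. How often this happens is unknown, so check directly.

Spot tenfold dilutions of parent, rebuilt strains, evolved clones and knockout on your exact caffeine medium and on plain medium. Include the collection's own parent if its background differs. A rebuilt strain that grows like its evolved clone shows sufficiency, whatever the knockout does.

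Meanwhile, backcross an evolved clone and look for two resistant spores per tetrad, with resistance following your mutation. If rebuilding recovers only part of the resistance, sequence resistant and sensitive spore pools to find what else contributes.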